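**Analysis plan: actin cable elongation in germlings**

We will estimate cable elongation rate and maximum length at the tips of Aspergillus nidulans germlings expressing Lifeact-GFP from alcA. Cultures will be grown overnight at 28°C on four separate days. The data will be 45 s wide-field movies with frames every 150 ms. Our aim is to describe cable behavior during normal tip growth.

Rates, calculated as length gained divided by elapsed time, will come only from germlings grown and imaged in minimal medium with **2% threonine plus 0.01% glucose**. Standard glycerol medium is excluded because it produces enough Lifeact to slow cables approximately sixfold. Inducer with trace repressor lowers expression further, largely preserving dynamics and visibility. We will fine-tune glucose to the dimmest trackable signal. Because this recipe has limited support, residual slowing will be assessed against a separate alcA-GFP-tropomyosin strain on 2% glycerol, the appropriate medium for that marker.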